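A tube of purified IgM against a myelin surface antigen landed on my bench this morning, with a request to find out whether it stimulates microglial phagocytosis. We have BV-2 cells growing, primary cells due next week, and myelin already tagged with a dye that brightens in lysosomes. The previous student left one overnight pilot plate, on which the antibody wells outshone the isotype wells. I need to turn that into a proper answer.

The pilot can't tell me whether the antibody raised uptake or the isotype lowered it. Writing T for test, C for control IgM and V for vehicle, T/C = (T/V)/(C/V). If the control cut uptake by a quarter, a useless antibody would score 1.33. Above all, I need a vehicle baseline.

1. I'll put all three conditions on every plate, each with cells and myelin, using matched buffers without preservatives. Spare wells get both antibodies at 20 and 80 µg/mL.
2. I'll include 0.5% serum that hasn't been heat-inactivated, because enhancement can disappear without complement.
3. I'll image every two hours for 24 hours, subtract background and integrate the curves. BV-2 groups may need over ten hours to separate, and primary cells two to four.
4. I'll compute T/V, C/V and T/C within each of at least three independent experiments per cell type. Each interval is exp(mean ± t × standard error), using natural-log ratios. I'll also test whether each antibody's vehicle-normalized dose slope differs from zero.
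5. I'll conclude that uptake rose only if the whole T/V interval is above 1, and that the rise is specific only if T/C passes too. T/C alone leaves stimulation unproven. My report gets all three ratios.
6. Should C differ from V, I'll try another nonbinding IgM. Any enhancement ought to shrink with Fc blockade and vanish with unrelated membranes as cargo. Cytochalasin D verifies internalization, but it wipes out basal uptake too, so it can't prove stimulation.
7. I'll confirm with CNPase in lysates, keeping both controls. The isotype can equal or exceed vehicle in two-hour lysates yet suppress later fluorescence, so each readout and duration needs its own C/V.

Suppression is known from just one lab and one product, and inhibitory receptor signalling is only a guess at the cause. I won't borrow a correction factor.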